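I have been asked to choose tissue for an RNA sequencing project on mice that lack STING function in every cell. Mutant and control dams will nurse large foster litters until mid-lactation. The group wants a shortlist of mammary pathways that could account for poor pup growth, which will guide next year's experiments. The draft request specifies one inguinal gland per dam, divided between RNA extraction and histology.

My shortlist can only reflect the tissue I submit. In these dams, thoracic #3 involutes early while inguinal #4 retains normal involution markers, so the draft leaves out the regressing gland. I need both from every dam, unpooled, with histology confirming involution through alveolar loss, high pSTAT3 and cleaved caspase-3, and low pSTAT5. I will compare genotypes within each position, then test whether each dam's #3-minus-#4 difference depends on genotype. That regression more likely feeds the growth deficit than merely follows it, so #3 deserves the expense. I am requesting two libraries per dam.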